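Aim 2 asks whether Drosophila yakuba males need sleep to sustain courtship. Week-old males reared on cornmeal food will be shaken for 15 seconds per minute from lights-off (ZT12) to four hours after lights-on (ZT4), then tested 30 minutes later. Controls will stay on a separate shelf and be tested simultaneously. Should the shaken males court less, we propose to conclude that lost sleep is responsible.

Review: The groups differ in the intended deprivation and also in the means used to impose it. Wherever that is so, harm done by the method gets credited to the deprivation. These males will undergo four cumulative hours of shaking that controls never experience, so you could overstate the role of sleep. The result would show only that this treatment lowers courtship.

The window itself is sensible. In D. melanogaster, sixteen hours severely impairs courtship and ZT16-ZT4 reduces it, while ZT12-ZT0 leaves it about normal, conceivably through an untested effect of dawn arousal. Whether yakuba follows suit needs checking.

Keep your schedule, and add males shaken from ZT20 to ZT4 at 30 seconds per minute. They receive the same four hours of motion, ending at the same moment, within half the window. Shaking controls a day earlier would be less informative, because they could recover overnight. If the eight-hour males court much more, as they do in melanogaster, prolonged sleep loss is implicated. If both groups are equally impaired, mechanical stress remains a possible explanation.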